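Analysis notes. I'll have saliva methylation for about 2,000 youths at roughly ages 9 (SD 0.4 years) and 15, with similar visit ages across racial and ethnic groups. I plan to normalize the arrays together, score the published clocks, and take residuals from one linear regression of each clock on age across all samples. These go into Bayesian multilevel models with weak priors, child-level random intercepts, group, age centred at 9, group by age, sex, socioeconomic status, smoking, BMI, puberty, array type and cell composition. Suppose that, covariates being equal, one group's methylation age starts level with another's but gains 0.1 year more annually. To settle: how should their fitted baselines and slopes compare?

I'll follow the extra 0.1 year from the saliva to the coefficient. It begins as small methylation differences at clock sites. Joint normalization could remove some of it if it were a broad shift in the whole methylation distribution, but modest changes at a few hundred sites should pass through largely intact. Scoring then turns these into a gap of zero at age 9 and about 0.6 years at 15.

The residual step is where I'd most suspect a loss or distortion. One pooled regression subtracts the same line, a + b × age, from everyone. That line absorbs the average slope, including the faster group's contribution, but at any given age it takes the same amount from both groups. Their difference is untouched. Because age appears again in the final model, the subtraction simply changes the shared intercept and age coefficient. Separate regressions by group or omitting age later could cause trouble, but I'm doing neither.

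Could the slope difference leak into the baseline? With age centred at 9, the group coefficient is the gap at 9, where the first observations actually lie. A spread of 0.4 years is handled by the continuous age term. Random intercepts absorb stable differences between children, and weak priors should shrink little with about 2,000 youths. Puberty, BMI or cell composition could absorb part of a total group difference, but the supposed effect is already defined with those held equal.

I should therefore see a fitted baseline difference near zero and a group-by-age coefficient near +0.1 year per year, giving a gap of about 0.6 years by 15. The slower group's residual slope may be negative because it is measured against the pooled trend, but the difference between slopes is preserved.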